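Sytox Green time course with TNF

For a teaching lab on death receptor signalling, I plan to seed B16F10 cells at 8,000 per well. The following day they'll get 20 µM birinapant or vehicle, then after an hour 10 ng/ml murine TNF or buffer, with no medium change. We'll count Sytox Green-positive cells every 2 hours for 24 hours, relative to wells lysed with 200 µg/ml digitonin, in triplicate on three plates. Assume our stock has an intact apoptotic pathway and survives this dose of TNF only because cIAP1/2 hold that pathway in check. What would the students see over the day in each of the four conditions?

Since nothing is washed out, the cells spend the whole day with birinapant, its solvent and the dye. Birinapant at 20 µM is a generous dose, and cIAP loss also activates noncanonical NF-κB, which makes some lines secrete enough TNF to kill themselves. That would blur your comparison only if the cells supplied something approaching a lethal dose, and B16F10 generally tolerates Smac mimetics alone. The DMSO, about 0.2% from a 10 mM stock, should be harmless, as should ordinary Sytox concentrations and the TNF buffer.

The dye reports membrane rupture, so it will lag behind apoptosis, and melanin in these cells can absorb some of its light. Neither should hide the response. Apoptotic cells in culture go on to lose membrane integrity within hours, and pigment would have to push very bright nuclei below threshold to alter a count.

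Digitonin at 200 µg/ml should permeabilise essentially every cell while leaving countable nuclei, but it also stops growth in those wells. A reference lysed at the start will underestimate later cell numbers in growing wells, perhaps by roughly twofold at 24 hours. That changes the percentages without changing which condition dies, so note when you lyse and count those wells promptly.

Your students should see low, nearly flat counts with vehicle plus buffer and with TNF alone, with the cells continuing to grow. Birinapant alone should stay near that baseline, perhaps rising slightly. With birinapant plus TNF, cells should round up and bleb within the first several hours, and green nuclei should start accumulating at roughly 4 to 8 hours. Counts should then climb far above the other three conditions, with a large fraction of the cells, probably most, positive by 24 hours.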